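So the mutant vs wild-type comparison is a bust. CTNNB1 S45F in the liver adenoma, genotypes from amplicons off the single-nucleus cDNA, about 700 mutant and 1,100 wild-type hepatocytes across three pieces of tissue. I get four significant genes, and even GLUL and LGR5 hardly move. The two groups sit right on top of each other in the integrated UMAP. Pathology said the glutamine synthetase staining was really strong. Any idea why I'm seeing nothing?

My bet is that many of your "wild-type" hepatocytes are mutant. S45F is usually heterozygous, so capturing one molecule misses it about half the time. If the pieces are mostly adenoma, you're comparing tumour with tumour.

Check GLUL and LGR5 in unintegrated counts. If both groups are high, that fits, as does the staining. Require five or more reference UMIs and no mutant ones for a wild-type call, leaving ambiguous nuclei unassigned. Also check immune cells for mutant calls, since ambient RNA or chimeras would blur the groups further. If those calls are common, cross-check the comparison using only barcode and UMI pairs assigned to CTNNB1 in the short reads, since barcode matching alone can admit spurious molecules.

Integration can erase the separation too, so recluster without it and test raw pseudobulk counts, paired by piece. If few convincing wild-type hepatocytes remain, use adjacent liver or a public normal reference, accounting for zonation because normal pericentral hepatocytes express both genes.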